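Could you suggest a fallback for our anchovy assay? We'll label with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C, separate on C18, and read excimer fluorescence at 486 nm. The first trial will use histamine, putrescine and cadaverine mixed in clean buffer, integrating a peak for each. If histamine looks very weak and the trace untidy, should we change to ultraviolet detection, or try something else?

Most people would suspect interference from the fish, but your trial contains none. I'd look at the assumption that a warm, reactive treatment delivers one derivative per compound. When there are competing outcomes, the expected product shrinks and its relatives look like contamination. Something comparable happens when pure amino esters are linked through a sulfamide with heat and base: isomers of identical mass can appear, probably because protons come off and go back on at the stereocentres.

Your weak peak and your clutter could thus both be histamine, divided up during labelling. You might wrongly decide that it can't form an excimer, while counting some of its fluorescence as cadaverine.

It does form one. However, it can give three widely separated peaks with the same doubly labelled mass, where linear polyamines give one each. Imidazole tautomerism has been suggested, although that readily accounts for only two. Stay with fluorescence, since ultraviolet may miss one of them. Label histamine on its own at several concentrations, and search from start to finish against a reagent blank. If you have mass spectrometry, look for m/z 640 in each candidate. Pay particular attention just after cadaverine, adjusting the gradient for a resolution of at least 1.5 there. Then sum the confirmed areas in standards and samples, expecting even that total to be only about a sixth of putrescine's response.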